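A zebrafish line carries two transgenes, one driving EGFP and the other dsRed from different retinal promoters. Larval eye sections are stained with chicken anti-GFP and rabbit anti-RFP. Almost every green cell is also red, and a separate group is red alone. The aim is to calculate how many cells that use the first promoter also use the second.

Ordinarily one divides double-positive cells by green cells, but some rabbit anti-RFP antibodies also bind EGFP. If a fraction p of green cells truly co-express, all detectably, and a fraction c of the remainder stain red anyway, the observed overlap is f = p + (1 − p)c. Hence p = (f − c)/(1 − c).

Measure c in identically stained EGFP-only siblings of comparable brightness. As c approaches one, overlap becomes complete whatever p is, so you must change antibodies or image native dsRed. Red-only cells appear either way and cannot validate the stain.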